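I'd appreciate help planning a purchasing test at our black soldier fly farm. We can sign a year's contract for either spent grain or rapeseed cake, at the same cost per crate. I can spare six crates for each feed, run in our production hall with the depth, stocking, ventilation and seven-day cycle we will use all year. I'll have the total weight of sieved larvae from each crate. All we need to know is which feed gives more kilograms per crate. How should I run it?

Your harvest weights will answer that directly. Moist feeds like these heat themselves, and diets can follow very different temperature courses before ending up alike. That complicates matters when someone wants to explain growth in terms of nutrition. You want kilograms under your own production conditions, so any effect of self-heating properly belongs in the result. You need neither temperature curves nor cooled crates for this decision.

Stock all twelve crates from one well-mixed batch of young larvae, and allocate feeds and hall positions at random. Prepare each feed exactly as you would during the contract. Harvest everything at the same age, sieve it the same way, and use each crate's total larval weight, which captures survival as well as size.

Calculate the mean for each feed and a 95 per cent confidence interval for the difference, treating crates as the replicates. Record the result as yield under your hall's conditions.

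If one feed is clearly ahead, sign for it. If the interval includes zero and spans only differences too small to matter commercially, choose the more reliable supplier.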